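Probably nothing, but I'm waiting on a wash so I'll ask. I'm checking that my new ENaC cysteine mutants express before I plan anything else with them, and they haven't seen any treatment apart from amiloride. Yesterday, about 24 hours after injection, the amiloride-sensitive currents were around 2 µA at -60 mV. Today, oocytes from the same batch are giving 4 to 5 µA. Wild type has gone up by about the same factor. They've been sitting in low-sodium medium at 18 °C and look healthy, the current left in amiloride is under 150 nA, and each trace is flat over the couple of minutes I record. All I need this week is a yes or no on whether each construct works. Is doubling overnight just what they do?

Yes, that's normal. ENaC currents commonly keep rising for two or three days after injection as more channels reach the surface, and your wild type is doing the same thing. Microamps of stable, amiloride-sensitive current with so little left in amiloride is a clear yes for every construct that gives it.

If you later want to compare amplitudes, record mutants and wild type from the same batch on the same day. For this week, you can mark them as working.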